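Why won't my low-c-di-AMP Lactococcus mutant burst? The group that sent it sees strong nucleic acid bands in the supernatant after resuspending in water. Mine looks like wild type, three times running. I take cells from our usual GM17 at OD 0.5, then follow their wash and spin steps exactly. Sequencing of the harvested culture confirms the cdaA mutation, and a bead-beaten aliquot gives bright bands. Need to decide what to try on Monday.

I'd suspect your GM17 first, and try unsalted glucose-yeast extract (GY) broth. Low c-di-AMP lets cells take up excess potassium and other osmolytes, but they can stay fairly stable in water after growth in GM17 or heart infusion. Added NaCl protects them too, even after washing, probably because the growth medium sets the turgor they carry into the shock. Your bead-beaten control shows that you can detect released nucleic acid.

Ask the other group now for their exact medium, including brand, added salt or sugar, and harvest OD. Then on Monday I'd test these possibilities, in order of likelihood.

1. The medium is masking the defect. Make GY with 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per litre. Keep GM17 for starters, then dilute mutant and wild type 1:100 into GY and harvest at OD600 0.5. Mutants may differ, so run GM17 alongside, plus their recipe if available. Stronger bands from the mutant than from wild type would give you your working condition. As a rescue control, grow the mutant in GY with 0.2 M NaCl, which should weaken the bands. If it won't grow in plain GY, use the lowest salt concentration that permits growth for both strains.

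2. The culture has picked up a suppressor. Low-c-di-AMP strains readily acquire these in rich medium, often in osmolyte uptake genes, and the cdaA mutation would still be there. Streak the earliest stock beforehand, on their recommended agar, and test three colonies, including small ones, with minimal passaging. If those burst and your working stock doesn't, replace it.

3. The release is happening but you're missing it. Keep the spent medium and every wash, and run them beside the water supernatant, since fragile cells may lyse before the final step. GM17 itself gives a fluorescent smear, so don't read that as lysis. Use fresh nuclease-free water and drain pellets well, as residual liquid softens the shock.

Use equal biomass throughout, and read OD600 immediately and 15 minutes after resuspension. Also plate cells resuspended in water and in an osmotically matched buffer, which will reveal killing too fast to see by OD.

If nothing bursts, request a fresh stock and some of their medium, and test both stocks in their medium and your GY. Sequence the whole genome only if their stock bursts and yours doesn't under the same conditions.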